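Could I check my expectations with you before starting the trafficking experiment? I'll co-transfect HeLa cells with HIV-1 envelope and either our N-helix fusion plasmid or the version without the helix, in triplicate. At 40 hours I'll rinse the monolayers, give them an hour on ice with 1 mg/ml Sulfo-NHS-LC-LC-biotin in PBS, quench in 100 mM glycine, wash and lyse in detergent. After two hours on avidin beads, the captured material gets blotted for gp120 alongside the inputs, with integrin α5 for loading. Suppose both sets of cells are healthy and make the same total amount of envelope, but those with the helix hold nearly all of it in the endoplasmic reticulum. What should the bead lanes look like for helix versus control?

Sulfo-NHS-LC-LC-biotin carries a charged sulfonate that keeps it from crossing intact membranes, so it labels amines on the outside of the cell. On ice, endocytosis and delivery to the surface essentially stop, and the beads collect what was exposed when you chilled the plates.

Could it reach the envelope in the ER anyway? That would take many leaky cells, or reagent still active at lysis. Your cells are healthy, rinsing removes most dead ones, and 100 mM glycine is a large excess over roughly 1.5 mM reagent, with a wash before the detergent. Internal labelling should be too slight to blur the comparison.

So I'd expect a clear gp120 band in the control bead lanes and a faint or absent one with the helix, with similar integrin α5 in both. The inputs should show comparable total envelope, though with the helix it will run mostly as uncleaved gp160, because cleavage happens after it leaves the ER. That pattern would mean the helix keeps envelope off the surface.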